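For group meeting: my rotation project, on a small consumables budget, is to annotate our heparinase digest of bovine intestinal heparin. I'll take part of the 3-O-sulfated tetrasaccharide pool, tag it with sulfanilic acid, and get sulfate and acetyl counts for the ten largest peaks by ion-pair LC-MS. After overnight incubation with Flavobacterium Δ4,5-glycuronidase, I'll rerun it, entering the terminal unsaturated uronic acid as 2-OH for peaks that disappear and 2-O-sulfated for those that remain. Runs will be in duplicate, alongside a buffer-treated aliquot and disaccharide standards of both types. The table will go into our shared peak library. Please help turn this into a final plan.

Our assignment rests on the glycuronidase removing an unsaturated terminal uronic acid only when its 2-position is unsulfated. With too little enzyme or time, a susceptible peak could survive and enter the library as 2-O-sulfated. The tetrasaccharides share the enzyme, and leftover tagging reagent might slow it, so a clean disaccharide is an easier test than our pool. If one of our 2-OH tetrasaccharides were simply a poor substrate, would any control tell us? The standards would behave, the buffer aliquot would be unchanged and the duplicates would agree. Other peaks vanishing would show only that the enzyme accepts those structures. Enzymes that cut sugar chains often depend on neighboring residues, and our peaks differ in their sulfation and acetylation. We cannot say how many would resist for that reason, but survival has two explanations, and total sulfate counts cannot separate positional isomers. A longer incubation would leave the same ambiguity for anything still standing.

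We will therefore tag the pool, record the ten compositions and run the duplicate digests with the planned controls. A peak goes in as 2-OH when it disappears and a tagged product 158 Da lighter grows. Every survivor goes in as "glycuronidase-resistant, 2-position unassigned." When the budget allows, Δ4,5 2-O-sulfatase can test those directly, through conversion to a product 80 Da lighter at a different retention time.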